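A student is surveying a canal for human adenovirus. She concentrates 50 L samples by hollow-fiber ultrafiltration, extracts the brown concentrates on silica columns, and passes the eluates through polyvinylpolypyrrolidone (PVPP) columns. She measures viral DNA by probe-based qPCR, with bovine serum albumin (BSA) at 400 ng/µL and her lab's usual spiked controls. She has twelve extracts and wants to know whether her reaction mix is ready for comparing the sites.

Humic substances concentrate along with viruses, and enough can survive both columns to hinder reverse transcription, even when BSA is present.

**1. When does this call for a second additive?**

It does so in one-step RT-qPCR of RNA viruses in water concentrates, where BSA may recover a cycle or less. Adding T4 gene 32 protein (gp32) at 25 ng/µL can recover several cycles, probably by assisting reverse transcription. The evidence is thin and labs disagree, so test it on spiked extracts before relying on it.

**2. Should this student change her mix?**

No. Adenovirus has a DNA genome, so her assay has no reverse transcription step to rescue. She has little reason to expect a gain from gp32 and should proceed with BSA as planned.

**3. How should she read her controls?**

As usual, she should subtract the threshold cycle of adenovirus DNA spiked into water from that of the same spike in each extract, accounting for native target. If the delay exceeds about two cycles, she should dilute or repurify and retest.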